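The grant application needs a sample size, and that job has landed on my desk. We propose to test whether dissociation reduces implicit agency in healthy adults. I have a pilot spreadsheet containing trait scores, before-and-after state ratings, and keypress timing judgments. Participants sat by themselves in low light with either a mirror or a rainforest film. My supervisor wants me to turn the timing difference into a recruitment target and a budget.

Each pilot difference comes from two experiences that can both cause detachment. The mirror does so by design, but passively watching rainforest alone in low light also tends to raise depersonalization/derealization (DPDR) in average and high dissociators. Our gap may therefore understate the effect we care about.

I'll start by estimating the film group's DPDR change across trait levels. Then I'll write the proposal around controls who read a factual article, with room, light and duration matched.

This choice drives the budget. For 80% power at two-sided 5% significance, I need about 16/d² people per group, where d is the mean difference divided by the pooled standard deviation. If a film control halves d, recruitment quadruples.

I can't simply double our pilot effect, though. That halving is a loose estimate, and reading has little validation behind it. I'll cost a range of effects and request a preliminary reading arm, tracking DPDR and absorption separately before reading, afterward and after the timing task. More absorption would be expected. More DPDR would mean our control could still conceal the effect.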